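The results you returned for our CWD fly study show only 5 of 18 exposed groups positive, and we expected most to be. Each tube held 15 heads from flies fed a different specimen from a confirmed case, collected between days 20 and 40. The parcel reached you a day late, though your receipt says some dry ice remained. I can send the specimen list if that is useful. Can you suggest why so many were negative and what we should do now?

My best guess is that many flies had too little seeding activity when collected, because of the specimen type, an early harvest or both. The delay is unlikely to matter, since dry ice remained and prion seeds tolerate thawing well.

In order, I would consider these causes:

1. Some specimens produce little or no seeding in flies. Blood, saliva and urine from confirmed cases carry far less infectivity than brain or lymph node. Flies fed infected blood or its fractions can lose climbing ability faster and die earlier while their heads stay negative. If positives cluster by specimen type, test the original material directly and use the richer specimens for seeding next time.
2. Some flies were collected too early. Seeding activity builds with age, so if positives cluster near day 40, standardise on that age or later.
3. Head homogenate inhibited the assay. We can check by retesting negatives at further tenfold dilutions and spiking an aliquot with a weak positive.
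4. Some flies expressed too little PrP. If negatives cluster by cross, check the genotype and blot untreated siblings.

Please do send the list, with specimen type, collection day, fly line and cross for each tube, and mark any controls. Negative brain-fed flies at day 40 would point to the flies or assay rather than the specimens.

Keep remaining heads and inocula at minus 80°C, and let any live flies age further. If retesting is uninformative, PMCA or a second fly passage may reveal low levels, though passage is unlikely to bring out seeding from blood. Judge blood groups by climbing and survival against uninfected blood, with flies lacking PrP as a toxicity control, and treat positives as presumptive. For now, treat the 13 as not detected rather than free of infectivity.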